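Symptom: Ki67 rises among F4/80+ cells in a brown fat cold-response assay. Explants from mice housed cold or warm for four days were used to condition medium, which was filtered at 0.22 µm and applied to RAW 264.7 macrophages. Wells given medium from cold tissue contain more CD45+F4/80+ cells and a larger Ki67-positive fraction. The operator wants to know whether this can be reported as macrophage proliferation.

Most people would first check viability and staining controls, then compare Ki67 and live counts between treatments. That is the right course here. An F4/80 gate can mislead in digested cold brown fat, where it also captures cycling monocyte-derived dendritic cells. These wells contain a macrophage line in cell-free medium, so there are no dendritic cells to contribute. Confirm equal seeding, use one Ki67 threshold throughout, and treat each donor mouse as a replicate. If both measures remain higher, report increased proliferation of the cultured macrophages.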